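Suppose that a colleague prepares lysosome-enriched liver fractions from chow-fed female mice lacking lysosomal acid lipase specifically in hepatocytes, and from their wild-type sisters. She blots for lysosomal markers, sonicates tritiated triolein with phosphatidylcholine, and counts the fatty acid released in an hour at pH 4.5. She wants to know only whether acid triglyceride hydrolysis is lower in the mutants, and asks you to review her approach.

The usual approach is to compare total hydrolysis on a phosphatidylcholine emulsion, and its flaw is that some livers deficient in lysosomal acid lipase look normal on it. Fractions from mice lacking the enzyme throughout the body give almost wild-type rates. Hepatocyte-specific knockouts also match their controls when fed a high-fat diet with excess vitamin A. For such animals, a reviewer should ask for phosphatidylinositol in the emulsion, since negatively charged phospholipids favour this enzyme over the other acid lipase activity present.

Her mice, however, are hepatocyte-specific knockouts eating chow. In these animals the deficiency shows with phosphatidylcholine alone, and she can expect roughly 40% less triglyceride hydrolysis than in wild type. She is asking only whether the total falls, and has no need to divide it among enzymes.

Her assay therefore suits her question. She should keep the emulsion she has, subtract her blanks, express the released fatty acid per hour and per milligram of protein, and compare the two genotypes as planned.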